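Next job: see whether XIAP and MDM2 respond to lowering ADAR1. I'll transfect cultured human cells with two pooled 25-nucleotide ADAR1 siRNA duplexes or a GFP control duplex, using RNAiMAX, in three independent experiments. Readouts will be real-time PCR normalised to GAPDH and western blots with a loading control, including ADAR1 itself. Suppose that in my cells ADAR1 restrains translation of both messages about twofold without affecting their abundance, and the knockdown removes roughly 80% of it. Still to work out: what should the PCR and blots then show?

Real-time PCR measures message abundance relative to GAPDH, regardless of how well that message is translated. The blots measure accumulated protein, which reflects synthesis and degradation. Relief of translational restraint should therefore appear only on the blots. Complete ADAR1 removal would double synthesis, and 80% removal should give roughly 1.7- to 1.8-fold if restraint scales simply with ADAR1 level. MDM2 turns over rapidly and XIAP over hours, so both should largely have adjusted by a usual 48–72 hour harvest.

The main alternative source of a signal is double-stranded RNA stress, since ADAR1 helps keep endogenous duplexes from activating MDA5 and PKR. The GFP duplex controls for transfection but not for this consequence of ADAR1 loss. To mimic the prediction, however, stress would have to raise both proteins nearly twofold while leaving both messages unchanged. Strong PKR activation generally suppresses translation, and although these messages can be translated under stress, that is a less likely route to a matched rise. Hiding the increase would require cutting output by about 40%. That can happen in particularly ADAR1-dependent lines, but many cultured cells tolerate a transient partial knockdown, and nothing here indicates such sensitivity. Phospho-PKR and an interferon-induced transcript such as IFIT1 can be checked in the same samples.

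MDM2 also limits itself through p53 and its own degradation. This could trim its rise or slightly lower its message, but is unlikely to erase the effect. Without any translational restraint, both proteins would be expected to track their messages and stay near control.

The PCR should therefore show ADAR1 message substantially reduced, with XIAP and MDM2 messages essentially unchanged. The blots should show ADAR1 at about 20% of control, a steady loading control, and XIAP and MDM2 up roughly 1.5- to 2-fold. That pattern supports post-transcriptional restraint, although polysome profiling or nascent-protein labelling would be needed to distinguish translation from protein stability.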